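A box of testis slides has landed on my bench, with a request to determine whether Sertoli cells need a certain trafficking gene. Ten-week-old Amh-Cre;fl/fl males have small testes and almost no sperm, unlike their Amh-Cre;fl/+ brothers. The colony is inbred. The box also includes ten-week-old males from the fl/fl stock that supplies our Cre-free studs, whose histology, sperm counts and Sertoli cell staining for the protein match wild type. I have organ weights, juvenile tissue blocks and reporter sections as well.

Could these males have been infertile without any deletion? That can happen when loxP insertions damage a gene, so that two floxed copies cause a recessive defect in every tissue. The stock males answer the question. They have two copies and no Cre, and their protein and sperm production are normal at the relevant age on this background. I have no reason to set up extra crosses, and I'll use the standard comparison between the Cre-positive brothers.

I'll begin by having someone mask the slide labels. I'll choose sperm count as the primary outcome before scoring anything else, with testis weight and tubule histology as supporting measures.

Next I'll sample round tubule profiles systematically across each section, recording their diameter and the most advanced germ cell type present. Tubules from one male aren't independent, so each male will contribute a single summary for each measure.

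Then I'll compare Cre;fl/fl with Cre;fl/+, taking litter into account, and plot individual animals with effect sizes and confidence intervals. Since both genotypes express Cre, the driver is controlled for. I'll show body weight too, so that small testes can be judged against overall size.

After that, I'll stain the juvenile blocks for our protein together with the Sertoli marker SOX9. I want to see that mutant Sertoli cells are present and have lost the protein before the tubules deteriorate. A whole-testis blot would be hard to read, because losing germ cells changes the mixture of cells in the sample.

Finally, I'll go through the reporter sections to confirm where recombination occurred, paying attention to germ cells and the interstitium.

If deletion is confined to Sertoli cells and the blinded measurements bear out the defect, I'll write that normal sperm production requires this gene in Sertoli cells. The stock males' data will go alongside that result.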